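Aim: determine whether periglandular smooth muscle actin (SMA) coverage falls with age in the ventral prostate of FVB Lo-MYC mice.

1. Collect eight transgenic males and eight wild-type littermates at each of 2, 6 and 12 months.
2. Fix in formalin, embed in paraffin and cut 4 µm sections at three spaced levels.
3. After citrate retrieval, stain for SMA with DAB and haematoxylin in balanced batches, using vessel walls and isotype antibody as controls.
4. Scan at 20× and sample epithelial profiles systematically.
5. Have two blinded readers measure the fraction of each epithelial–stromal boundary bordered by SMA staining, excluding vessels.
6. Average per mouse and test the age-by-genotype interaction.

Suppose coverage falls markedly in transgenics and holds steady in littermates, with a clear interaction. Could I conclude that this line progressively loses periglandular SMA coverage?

For this result to mislead, something would have to lower measured coverage in older transgenics alone while vessel staining and isotype controls looked normal. Uneven fixation or retrieval is my first candidate, since enlarged prostates fix more slowly. But vessel walls sit within the same tissue, batches are balanced, and readers score the presence of staining along a boundary rather than its intensity. Strongly stained vessels could conceal a slight loss of sensitivity, though I doubt that would produce a marked decline.

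Geometry is my next thought. Lo-MYC glands develop crowded, folded epithelium, and oblique cuts can blur a thin muscle layer. However, growth within the lumen adds little epithelial–stromal boundary, and oblique cuts tend to broaden a sheath rather than erase it. Systematic sampling at three levels limits selection of dramatic lesions, while averaging per mouse prevents one large tumor from dominating the group.

Expanding glands might outgrow their muscle, and invasive profiles might arise without any sheath. Both would lower the measured fraction without muscle cells dying. Likewise, surviving cells might stop expressing SMA. Yet each of these leaves less boundary bordered by SMA, which is precisely the stated claim. They would matter only if I tried to name the mechanism. Reactive myofibroblasts also express SMA, but they would tend to mask a decline, and the conclusion concerns the marker rather than cell identity.

Finally, different mice are sampled at each age, so progression describes the line rather than individual glands followed over time. That suits the question, and stable littermates make ordinary aging an unlikely explanation.

Yes, given a marked fall across the three ages and a clear interaction, I would conclude that this line progressively loses periglandular SMA coverage in the ventral prostate. I am fairly confident that the risk of an artifact producing that pattern is low, and I would go ahead as planned.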